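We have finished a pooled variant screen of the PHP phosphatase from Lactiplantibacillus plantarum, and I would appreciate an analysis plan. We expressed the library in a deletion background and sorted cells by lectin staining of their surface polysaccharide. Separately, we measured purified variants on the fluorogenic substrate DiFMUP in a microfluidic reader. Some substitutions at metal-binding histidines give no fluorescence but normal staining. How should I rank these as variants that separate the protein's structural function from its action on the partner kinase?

Hold the ranking until you have measured activity on the kinase. Your reader reports turnover of a small artificial molecule, and a histidine variant can lose that ability while still dephosphorylating its natural partner. Your best hits could therefore be working enzymes. Evidence for this mismatch is narrow, so you cannot apply an assumed error rate.

Take the hits forward along with the motif III arginine-to-alanine variant, which is more likely to be fully inactive but also needs verification. For each, combine 5 µg of enzyme and 5 µg of autophosphorylated kinase domain in 50 µl containing 1 mM manganese chloride at pH 8. Allow two hours at 37°C, and include wild type, an EDTA reaction, and kinase alone.

From immunoblots, calculate the fraction remaining as (phosphotyrosine/total kinase) with enzyme divided by (phosphotyrosine/total kinase) without it. Drop every hit that falls clearly below one.

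Rebuild the survivors as individual strains, and examine expression, folding, and kinase phosphorylation. Give top rank to those with normal staining and hyperphosphorylated kinase. If all sound but inactive variants lose staining, the phenotype probably needs catalysis.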